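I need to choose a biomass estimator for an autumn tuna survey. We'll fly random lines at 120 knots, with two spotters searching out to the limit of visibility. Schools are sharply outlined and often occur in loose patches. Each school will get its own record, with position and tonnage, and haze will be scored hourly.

Patches make me wonder whether several things could be tallied as one, lowering the count and raising the size. Caffeine-treated dental bacteria resist being shaken apart, probably through a binding protein, so each surviving clump should give only one colony.

Spotters may likewise merge far patches and divide near ones, creating a false decline that a model overcorrects. That's the reason for using a strip when totals per distance band are flat.

However, this requires someone to decide which schools belong together, and here nobody does. Five schools seen make five records at any range. I'll fit an ordinary detection function to school distances, with school biomass as a covariate, and weight each tonnage by its inverse detection probability.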